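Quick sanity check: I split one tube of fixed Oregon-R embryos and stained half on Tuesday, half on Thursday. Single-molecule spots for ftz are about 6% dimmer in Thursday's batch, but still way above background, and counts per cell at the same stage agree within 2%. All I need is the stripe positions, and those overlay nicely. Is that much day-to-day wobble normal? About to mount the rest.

Yes, a 6% brightness difference between staining days is normal. Your counts agree and the stripes overlay, so go ahead and mount the rest.

- Keep the mountant, curing time and coverslip spacing the same, since uneven flattening can shift apparent stripe positions.
- Pool the batches, comparing embryos at the same stage and orientation and reporting positions as percent egg length. No intensity correction is needed.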